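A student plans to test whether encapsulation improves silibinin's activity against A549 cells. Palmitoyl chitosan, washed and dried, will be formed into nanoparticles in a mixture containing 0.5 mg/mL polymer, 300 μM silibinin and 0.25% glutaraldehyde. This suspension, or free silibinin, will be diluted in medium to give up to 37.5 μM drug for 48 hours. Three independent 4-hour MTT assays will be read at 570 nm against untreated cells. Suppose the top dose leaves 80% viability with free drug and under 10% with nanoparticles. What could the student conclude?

I start with what MTT measures, which is the reduction of a dye to formazan by metabolically active cells. A signal below 10% means those cells are mostly dead or disabled, whatever the cause. Silibinin might reduce a little dye itself, and particles might scatter light, but both would raise the reading, so neither explains this collapse.

What else reaches the cells? Going from 300 to 37.5 μM is only an eightfold dilution, so the top dose carries about 63 μg/mL polymer. Cationic, amphiphilic chitosan can damage membranes, but chitosan carriers are usually tolerated reasonably well at that level, and crosslinking consumes some of the amines. It might contribute, though I doubt it would kill over 90% alone.

The glutaraldehyde worries me much more. The polymer is washed before the particles are made, and no purification is described afterwards. A 0.25% solution is about 25 mM, leaving about 0.03%, or 3 mM, in the wells. Could the chitosan have consumed it? At 0.5 mg/mL it supplies at most roughly 3 mM amine against 50 mM aldehyde groups, so most remains. Amino acids and serum proteins will mop up some, but I cannot expect them to make millimolar fixative harmless when far lower concentrations are toxic. If encapsulation did nothing, or the silibinin were left out entirely, I would still expect almost no formazan.

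The student could therefore conclude only that this suspension is toxic, most likely because of residual glutaraldehyde, and could not claim improved silibinin activity. I would quench the crosslinker with glycine, purify the particles by dialysis or repeated washing, and measure the retained drug. Then I would compare them with free silibinin at matched doses, alongside identically processed empty particles, empty particles plus free drug, and the final wash liquid. Testing the original mixture without silibinin would quickly expose the problem.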